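Seeing coated beads stay dispersed, a hasty reader might decide that short polymer chains cannot clump them. But doses scaled from long chains are far too low, possibly because small coils enter the coating. The real threshold lies beyond those tested.

Likewise, a geminin reporter lights up as DNA replication begins in cycling cells, but precedes detectable replication after starvation, possibly owing to replication stress. Both rules make an unfamiliar case seem to behave like the familiar one.

Exercise.

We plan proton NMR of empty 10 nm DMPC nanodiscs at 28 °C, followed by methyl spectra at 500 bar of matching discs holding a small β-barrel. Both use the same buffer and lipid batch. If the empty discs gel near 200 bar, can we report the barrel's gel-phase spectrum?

Solution. The threshold comes from a reference lacking one component, so it predicts a sample in which that component does nothing. Empty discs match the long chains and cycling cells, and loaded discs match the exceptions. They happen also to cross late, so we would label a mostly fluid sample as gel.

The barrel adds 600–650 bar, comparable to 10 °C of warming, giving a midpoint around 800 bar. Measure the loaded discs' own acyl-chain intensity every 100 bar, and collect methyl spectra well above its inflection. Even there, report only the outer lipids as gelled, because simulations leave the inner two shells largely disordered.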